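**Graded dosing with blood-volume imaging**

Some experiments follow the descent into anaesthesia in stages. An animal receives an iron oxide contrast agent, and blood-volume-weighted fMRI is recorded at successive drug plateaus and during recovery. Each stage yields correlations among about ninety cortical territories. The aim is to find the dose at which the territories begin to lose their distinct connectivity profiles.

A hasty analysis could put that dose too high, or declare the response flat. The standard measure, the highest minus the lowest score on the leading diffusion map gradient, is usually calculated with a normalized angle kernel at 10% density. With territories this large, those choices can conceal contraction. Changing the imaging contrast leaves the arithmetic intact: only nine or so connections per territory survive, and their similarities are squeezed together.

Instead, specify a family of dose curves in advance. Let cosine at 10% supply the main curve, and draw three more with normalized angle at 10%, 50% and 90%. A single alpha of 0.5 suffices, since its influence is slight. Every point on a curve must share its settings. If any affinity graph disconnects, artificially stretching the gradient, increase density at all stages.

Display all four curves as standardized changes from baseline. Cosine has no established advantage for this design, so check whether the curves fall together and rebound during recovery. Where their onsets differ, report that uncertainty.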